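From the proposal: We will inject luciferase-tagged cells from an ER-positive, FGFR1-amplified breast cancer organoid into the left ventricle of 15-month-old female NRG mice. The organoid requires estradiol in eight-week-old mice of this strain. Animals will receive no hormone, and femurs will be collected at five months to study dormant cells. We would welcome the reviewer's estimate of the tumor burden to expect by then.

Review: Rejection is the usual fear with human cells, but NRG mice lack functional T, B and NK cells, so it need not concern us.

My reservation is that the forecast of dormancy borrows a requirement from a different kind of host. Any requirement measured in an animal describes the cells and that animal together, and it may lapse when either changes.

Here the change is from eight weeks of age to fifteen months. In the related NSG strain, ER-positive, FGFR1-amplified cells that depend on estradiol in young hosts can form metastases in both body and brain in aged hosts without it, even after ovariectomy. Nobody knows why. That evidence comes mainly from one line, so for your organoid I can only suspect the same. If it holds, you will have growing metastases where you wanted dormant cells, and may lose animals before collection.

Please plan for substantial systemic disease until a pilot shows otherwise. Compare young ovariectomized mice, with and without estradiol, against aged mice, with and without ovaries. Image head and body separately, looking for signal that climbs above a tumor-free mouse's background, and examine organs ex vivo to locate it. Write humane endpoints for body burden into the protocol now, and choose the collection date from the aged pilot groups.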